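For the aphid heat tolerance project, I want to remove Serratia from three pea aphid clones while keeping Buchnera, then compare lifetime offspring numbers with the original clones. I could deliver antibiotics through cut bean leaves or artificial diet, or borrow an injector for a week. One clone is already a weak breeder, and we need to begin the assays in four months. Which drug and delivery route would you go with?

I'd use cut bean leaves standing in ampicillin at 100 µg/ml plus cefotaxime and gentamicin at 50 µg/ml each. This established mixture generally spares Buchnera, and leaves are gentler on your weak breeder than injection or artificial diet, which some clones barely accept. Avoid rifampicin and tetracycline, as both damage Buchnera.

Seal the petioles into small tubes of fresh solution and let first or second instars feed for four to five days at 18 to 20 °C with 16 hours of light. Start with about 30 per clone, and 60 for the weak one. Move survivors individually to clean leaves and found separate lines from their later offspring, which are more likely to be cured. Once each founder has reproduced, test her by PCR for Serratia, including an infected control and a Buchnera reaction to check the extraction. Screen the original clones for other facultative symbionts first, since removing those too would confound your comparison.

Book the injector now for about week five as a fallback. If a clone yields no clean lines, inject fourth instars or young adults with ampicillin at about 1 µg per mg of body weight, then keep offspring born from several days afterwards. Injection gives a more certain dose, but expect losses while you learn.

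At 10 to 12 days per generation, four months allows a month for curing and about eight drug-free generations for recovery. A second attempt would cut that to about five, so treat two staggered batches of the weak clone at the outset. Retest around generations three and six and just before the assays, because suppressed Serratia can rebound, and check by qPCR that Buchnera has not been depleted.

Keep two or three independently cured lines per clone, and put the originals through the same single-female transfers. Save any treated lines that stayed infected too, as they help separate the effects of the drugs from those of losing Serratia.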